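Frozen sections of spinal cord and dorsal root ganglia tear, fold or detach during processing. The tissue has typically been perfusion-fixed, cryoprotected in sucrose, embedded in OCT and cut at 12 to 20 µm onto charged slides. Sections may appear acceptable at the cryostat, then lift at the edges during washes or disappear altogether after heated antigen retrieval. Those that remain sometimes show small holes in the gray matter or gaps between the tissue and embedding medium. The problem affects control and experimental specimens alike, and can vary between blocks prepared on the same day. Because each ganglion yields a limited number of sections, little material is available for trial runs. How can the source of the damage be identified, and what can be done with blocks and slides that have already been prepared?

The likeliest cause is weak adhesion from insufficient drying, made worse by heated retrieval. The holes and gaps suggest a second problem in block preparation: holes usually come from ice crystals after incomplete cryoprotection or slow freezing, and gaps from sucrose left on the tissue surface. Both can vary between blocks.

To separate these, examine a section immediately after cutting, after washing and after retrieval. Holes or gaps present at the start implicate the block, tears in a fixed position implicate the blade or anti-roll plate, and intact sections that lift later indicate adhesion. Use spare cord to compare drying times, retrieval conditions and a fresh box of slides, saving the ganglia for confirmation.

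For existing slides, warm them to room temperature in their closed box, then dry for one to two hours, followed by 30 minutes at 50 to 60 °C if the antigen tolerates it. Postfix in 4% paraformaldehyde for 10 minutes and wash gently without shaking. Try omitting retrieval, which many antibodies don't need on frozen sections. Otherwise, use pH 6 citrate at 70 to 80 °C for 20 to 30 minutes and cool in the buffer, since boiling and alkaline buffers strip sections.

Equilibrate existing blocks in the cryostat for 30 minutes and cut at about −20 °C with a fresh blade, going warmer if sections shatter and colder if they wrinkle. Blocks that separate from the OCT can be trimmed and re-embedded while still frozen. Ice damage is permanent, so reserve the best blocks for quantification. If detachment persists, use stronger adhesive slides for ganglia and stain cord free-floating at 30 to 40 µm.

For new tissue, leave it in 30% sucrose until the cord sinks, usually one to three days, and give ganglia at least overnight. Blot, soak in OCT for 30 minutes, and freeze in isopentane cooled with dry ice. Collecting each ganglion's sections across several slides in rotation keeps one failed slide from costing a whole region.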